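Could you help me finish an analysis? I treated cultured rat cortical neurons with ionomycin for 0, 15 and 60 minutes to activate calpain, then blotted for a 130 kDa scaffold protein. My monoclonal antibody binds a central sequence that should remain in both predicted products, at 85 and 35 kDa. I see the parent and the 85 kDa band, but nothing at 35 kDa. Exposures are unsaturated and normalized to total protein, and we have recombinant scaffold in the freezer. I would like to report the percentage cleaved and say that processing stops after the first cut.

Both claims need a check, because an antibody can detect fragments very unequally even when each is denatured and carries the whole epitope. Good exposures and normalization leave that bias intact. Evidence on its size is thin, so measure it for your scaffold.

1. Digest the recombinant protein with 0.01, 0.1, 1 and 10 U/ml calpain, and identify the products by mass spectrometry.
2. Run each digest for both Coomassie staining and blotting. This comparison matters most. If the 35 kDa product stains clearly and contains the epitope but barely blots, change antibody.
3. Using dilutions in both linear ranges, calculate each form's approximate response, r = W/(C/M), from blot signal W, stain signal C and sequence-calculated mass M.
4. Spike digest into already denatured neuronal lysate to confirm the factors and find each detection limit.
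5. Convert your experimental intensities I to percentages of the tracked forms with 100 × (I/r)/Σ(I/r).

The empty position is inconclusive unless a meaningful amount of spiked 35 kDa fragment shows up. Even then, say only that it does not accumulate above that limit.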